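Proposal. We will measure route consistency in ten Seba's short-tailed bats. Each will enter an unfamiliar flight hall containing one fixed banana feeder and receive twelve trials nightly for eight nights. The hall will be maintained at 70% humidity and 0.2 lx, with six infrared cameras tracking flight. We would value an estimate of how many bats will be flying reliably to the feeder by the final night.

Review. The animals' entire acquaintance with this hall will be made under the reduced cues intended for measurement. Building a spatial memory can require a richer view than using one, so the ability to travel in darkness doesn't establish that a new destination is readily learned there.

If these bats use sight to map the hall, the yield will be low, and wandering by untrained animals could be reported as naturally inconsistent routes. I can't give a number. This species has a different sonar system from the Egyptian fruit bat, which prompts my concern, and it may manage well.

Limited evidence indicates that naive Egyptian fruit bats can fail to learn a perch's position in dim light yet perform there after lit training, probably through visually acquired memory. I recommend piloting both starts. Keep one group at 0.2 lx. Train the other at about 28 lx to 80% success on two consecutive nights, then retrain it at 0.2 lx with the feeder unmoved. Estimate yield from the numbers passing in dim light, and adopt the lit start if the first group lags.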